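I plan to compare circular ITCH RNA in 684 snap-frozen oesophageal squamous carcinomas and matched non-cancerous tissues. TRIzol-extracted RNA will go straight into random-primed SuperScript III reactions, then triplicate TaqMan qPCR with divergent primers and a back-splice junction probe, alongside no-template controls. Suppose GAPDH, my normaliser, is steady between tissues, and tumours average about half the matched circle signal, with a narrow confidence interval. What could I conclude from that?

If this result proved wrong despite clean no-template controls and steady GAPDH, I'd look for something in the samples that mimics the junction, since neither control would see that.

Genomic DNA is my first candidate, because there is no DNase step. But divergent primers face away from each other on the normal gene, and a misprimed product would still need to bind the junction probe. A rearrangement would have to recreate the exact spliced junction and be more abundant in normal tissue across hundreds of patients. That is very unlikely.

Next I'd consider linear RNA, since there is no RNase R step either. Template switching during reverse transcription or trans-splicing can produce an apparent back-splice. To create a twofold difference, though, these products would have to supply at least half the normal-tissue signal at precisely that junction. They are usually rare, and ITCH is an established source of circular RNA, so I doubt it. RNase R on a subset would be useful confirmation.

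Finally, reverse transcriptase can travel around a circle repeatedly and inflate its apparent copy number. The same circle and enzyme are involved in both tissues, so this should largely cancel in the paired ratio.

I'd conclude that circular ITCH is about half as abundant, relative to GAPDH, in these tumours as in matched tissue, on average. That is a bulk-tissue association. It wouldn't tell me whether the cause is lower ITCH transcription, less back-splicing or a different cell mixture, or whether the circle suppresses tumours.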